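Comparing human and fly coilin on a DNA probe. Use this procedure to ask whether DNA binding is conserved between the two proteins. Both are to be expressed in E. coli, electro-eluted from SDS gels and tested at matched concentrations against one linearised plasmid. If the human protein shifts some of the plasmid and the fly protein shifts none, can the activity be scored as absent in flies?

Gel-purified coilin can still hold bacterial RNA, which suppresses its DNA shift. RNase takes human coilin from a partial shift to a full one, and fly coilin from none to a slight one.

1. Digest each protein before adding plasmid, because SDS purification leaves RNA behind. Begin with 0.5 units RNase A and 20 units RNase T1 per 500 ng, for 30 minutes at 37°C.
2. Run mock-incubated portions alongside to reveal the digest's effect.
3. Include plasmid with RNases only, as RNase A can bind DNA, and digested protein only, as surviving bacterial DNA can mimic a shift.
4. Confirm solubility and absence of RNA on stained agarose, since precipitation or incomplete digestion invalidates a negative.
5. Should digestion fail, try anion exchange, or on-column 4–8 M urea washes with refolding, then repeat step 4.

Is this certain to work? You can rely on the digest to clear visible RNA from human coilin, adjusting it as needed for your stocks. Step 5 is only worth trying: it removes most RNA from certain other proteins but may not restore binding. Score conservation from samples that pass step 4.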